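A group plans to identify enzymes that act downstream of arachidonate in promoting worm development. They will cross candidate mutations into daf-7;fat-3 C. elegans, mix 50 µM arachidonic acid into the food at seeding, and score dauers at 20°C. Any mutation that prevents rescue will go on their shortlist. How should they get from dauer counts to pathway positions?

First replace the free acid with 50 µM methyl arachidonate. The reason follows from what is counted. Rescue equals the dauer fraction on vehicle minus the fraction on supplement, and a block appears as the loss of that difference. With the free acid, the parent strain already shows no detectable difference, so even an irrelevant mutation would look like a block. The ester reduces dauers in the parent, providing a response that a mutation can remove. Shortlist only mutations that weaken ester rescue while the parent responds alongside them.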